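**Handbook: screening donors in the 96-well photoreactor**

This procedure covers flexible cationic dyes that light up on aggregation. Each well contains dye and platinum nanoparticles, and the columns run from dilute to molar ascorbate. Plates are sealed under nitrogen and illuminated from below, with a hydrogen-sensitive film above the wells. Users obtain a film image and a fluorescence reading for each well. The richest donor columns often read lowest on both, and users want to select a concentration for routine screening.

Such readings can arise when excess ascorbate dissolves the dye, freeing the motions that waste its excitation.

1. Titrate sodium iodide at every donor concentration, because assembly depends on anion identity and the requirement shifts with the medium. Try 25 mM for molar ascorbate, a guide from only one dye family.
2. Choose the fluorescence plateau and confirm particles microscopically. Platinum can still work with iodide present.
3. Dispense the salt quickly and never anneal, since that can cut activity about tenfold.
4. Include wells given water instead, to show that hydrogen requires assembly.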